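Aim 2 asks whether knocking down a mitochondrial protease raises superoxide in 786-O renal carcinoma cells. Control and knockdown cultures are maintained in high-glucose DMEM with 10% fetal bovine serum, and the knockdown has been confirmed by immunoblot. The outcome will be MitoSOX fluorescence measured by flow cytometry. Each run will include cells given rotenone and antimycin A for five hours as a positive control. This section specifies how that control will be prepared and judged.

The inhibitors will be given in glucose-free medium. In glycolytic cells, hours of exposure in growth medium may barely raise MitoSOX, even at high doses, which could lead us to reject a working assay. Glucose withdrawal alone also does little, whereas the combination can give a large increase. Glucose probably masks the response by supplying ATP and NADPH for antioxidant defenses, although this is unproven.

Cells will remain in their usual medium until treatment. We will prepare glucose-free DMEM with normal glutamine and cystine, using dialyzed serum because 10% ordinary serum adds roughly 0.5 mM glucose. This medium will receive 0.5 µM rotenone and 100 µM antimycin A. We will also try 1–10 µM antimycin and retain the lowest effective dose.

After two warm PBS rinses, cells will spend 4–6 hours in inhibitor medium. They will then be stained with 5 µM MitoSOX for 30 minutes, washed, and analyzed promptly. The staining buffer will be glucose-free, which excludes standard HBSS. We will reduce the dye if staining is not mitochondrial.

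Because the evidence is limited and results differ among laboratories, the first run will compare vehicle and inhibitors, each with and without glucose. This will establish whether our cells need withdrawal and how large the shift is.

The endpoint will be median fluorescence among live cells, identified with a spectrally compatible viability dye. We will adopt the shortest exposure that gives a clear shift. Cells rich in SLC7A11 can die by disulfidptosis within 4–6 hours without glucose, so we will sample earlier if viability falls.

Specificity will be checked by overexpressing SOD2, which should remove most of the induced signal. Cell death will not be counted as evidence of superoxide.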